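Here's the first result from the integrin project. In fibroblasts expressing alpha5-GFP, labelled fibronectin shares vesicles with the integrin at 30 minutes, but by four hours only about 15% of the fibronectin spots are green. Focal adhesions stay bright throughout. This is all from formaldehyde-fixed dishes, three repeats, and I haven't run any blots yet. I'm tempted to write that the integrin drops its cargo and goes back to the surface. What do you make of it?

I wouldn't write that yet. You would get the same picture if the integrin travelled to lysosomes with fibronectin and lost its GFP signal there, and that is my slight favourite. Fibronectin-bound alpha5beta1 is known to be ubiquitinated and sorted into multivesicular endosomes for degradation. That puts even a cytoplasmic GFP tag inside the compartment, exposed to acid and proteases, while most dyes on fibronectin persist.

Were your dishes permeabilised? If not, lysosomal GFP can stay dark despite fixation and storage in neutral buffer, possibly because some acidity remains. The bright adhesions don't settle it either, since they draw on a large pool of integrin, including newly made protein, that may never have carried your fibronectin.

The quickest check is to image a spare four-hour dish, permeabilise with 0.05% saponin in neutral PBS for 20 minutes at room temperature, and reimage with identical settings. If the fibronectin spots turn green, the tag was there but masked. Then stain for GFP and LAMP1, keeping anti-GFP out of the green channel. Antibody signal in the non-green fibronectin spots also means the tag arrived and went dark. No signal is inconclusive, because the epitope may have been digested.

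If the spots stay dark, the more decisive experiment is a 30 minute pulse, a wash, and chases of one, two and four hours with vehicle, 100 µM leupeptin or 100 nM bafilomycin, permeabilising every dish after fixation. Preload the leupeptin for a few hours, and give it more weight, as bafilomycin also alters sorting. If the green fraction rises well above the vehicle level, integrin is being delivered with its cargo. If it stays low, earlier separation becomes more plausible. Blot parallel dishes for GFP and alpha5: a free GFP fragment supports lysosomal processing, though total alpha5 may barely move.

To claim recycling, you need to see the return, using cleavable surface biotin or a non-blocking alpha5 antibody pulse-chase, with and without fibronectin. Sample within the first hour, as recycling is fast, and bear in mind that both fates may occur.

For now, state whether the cells were permeabilised and write: "Fibronectin colocalised with alpha5-GFP at 30 minutes, but by four hours only about 15% of fibronectin puncta had detectable GFP fluorescence."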